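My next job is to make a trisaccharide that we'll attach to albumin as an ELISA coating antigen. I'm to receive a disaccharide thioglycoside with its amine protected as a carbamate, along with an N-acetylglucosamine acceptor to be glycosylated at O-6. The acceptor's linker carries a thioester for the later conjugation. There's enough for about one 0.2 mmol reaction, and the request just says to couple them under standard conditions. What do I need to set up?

A hasty run would leave me with hardly any trisaccharide and the false impression that these building blocks can't be joined. This combination couples poorly when promoter is added to both sugars together, whether I choose NIS/TfOH or p-TolSCl/AgOTf. If I let p-TolSCl/AgOTf activate the donor first, I can count on something near 70%.

So I need two flasks. One holds 0.18 mmol of acceptor in 0.5 mL of dichloromethane, and it waits. The other gets 0.2 mmol of donor, 2 mL of dry dichloromethane and 100 mg of freshly activated 4 Å sieves. After 30 minutes at room temperature, I'll cool that to −78 °C, drop in AgOTf (0.6 mmol in 0.5 mL of 1:1 ether/dichloromethane) without wetting the wall, stir five minutes, and add 0.2 mmol of p-TolSCl.

My cue is the donor disappearing on TLC, usually within ten minutes. Only then will I ease the acceptor down the wall and warm to −20 °C over an hour. When it's used up, I'll quench with 100 µL of diisopropylethylamine and filter through Celite.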